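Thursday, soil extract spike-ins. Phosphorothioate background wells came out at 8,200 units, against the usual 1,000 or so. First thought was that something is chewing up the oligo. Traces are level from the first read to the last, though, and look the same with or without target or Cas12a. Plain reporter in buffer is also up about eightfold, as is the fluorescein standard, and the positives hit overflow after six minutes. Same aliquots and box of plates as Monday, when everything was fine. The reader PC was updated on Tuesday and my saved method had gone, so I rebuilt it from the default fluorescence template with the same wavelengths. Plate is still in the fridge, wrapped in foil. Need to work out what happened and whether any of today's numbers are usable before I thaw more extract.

My best bet is that the rebuilt method has a higher detector gain, or the template defaults to automatic gain. Fluorescein rose by the same factor as everything else, and no nuclease could do that. The flat traces, with or without Cas12a, also say the oligo is fine.

I'll compare the settings in Monday's data file or export with today's, starting with gain, then bandwidths, read height, flashes and top or bottom optics. Then I'll warm the plate to Monday's read temperature in its foil, spin it down, check for condensation and reread with the old settings. Fluorescein back at Monday's value and backgrounds near 1,000 would settle it. If the settings are lost, I'll lower the gain until fluorescein matches. If identical settings still read high, I'll ask whether the update changed the scaling.

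Today's unsaturated readings should be usable within the plate, and roughly comparable with Monday's after blank subtraction and normalising to fluorescein. The positives still count as positive, and may give initial rates if there are enough linear points before overflow. Their later kinetics are lost, and rereading won't recover them because the reactions will have carried on.

I only need more extract if I want those full curves or timed endpoints. First I'll fix the gain so fully cleaved reporter reads about 70% of maximum, and save the method somewhere off that PC.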